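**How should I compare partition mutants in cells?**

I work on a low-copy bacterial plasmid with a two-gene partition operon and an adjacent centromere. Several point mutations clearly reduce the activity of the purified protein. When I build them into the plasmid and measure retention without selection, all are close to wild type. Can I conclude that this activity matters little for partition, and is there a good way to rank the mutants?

You can't conclude that yet. Expressing partition genes beside their centromere (in cis) can hide substantial defects, even with a constitutive promoter. The essential move is to also supply them from another plasmid (in trans), where a barely visible effect can become hundreds-fold. The reason is unsettled: locally made protein may load more efficiently, but differences in protein level may also contribute.

1. Make a test plasmid that keeps the centromere but has neither partition gene nor any killing system.
2. Clone the entire operon, once per allele, into a compatible low-copy vector. For mini-F, start with a pSC101 replicon and lac promoter, a host without Lac repressor, and minimal glycerol medium.
3. Establish the assay window with wild type and empty vector. Adjust expression until wild type fully stabilizes the test plasmid. Simply matching native levels can weaken stabilization and shrink mutant effects.
4. Grow with selection for the supply vector only. Calculate L = 1 − (Fₙ/F₀)^(1/n), where F is the fraction carrying the test plasmid and n counts generations. Sample unstable alleles early, because 5% loss halves F in about fourteen generations.
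5. Report L(mutant)/L(wild type), with the partition-free rate as the ceiling. Plot loss against wild-type activity divided by mutant activity.
6. Present your native-locus measurements alongside.

Before blaming the activity you measured, confirm similar protein levels and copy numbers, and intact DNA binding, partner binding and self-association. Fluorescently labelled plasmids offer an independent check, since fewer, brighter foci at unchanged copy number indicate clustering.

Cis shows what the natural system tolerates. Trans gives a sensitized ranking and does not estimate natural loss. Neither establishes a minimum activity in cells, where deficits may differ from those in vitro.

The evidence comes from a few mini-F alleles, so verify the amplification by comparing layouts in your system. The trans test also bypasses autoregulation defects and adds little for mutants already very unstable in cis.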